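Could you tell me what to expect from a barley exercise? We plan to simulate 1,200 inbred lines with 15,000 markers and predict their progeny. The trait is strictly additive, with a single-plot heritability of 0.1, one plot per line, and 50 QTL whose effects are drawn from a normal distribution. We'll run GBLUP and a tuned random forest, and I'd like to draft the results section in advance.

Leave the winner blank for now. A few of your inputs matter greatly, and most matter very little. Whenever influence is that uneven, a method that gives every input the same prior weight leaves an opening for one that chooses among them. Your largest few QTL will supply much of the genetic variance, and trees can split repeatedly on nearby markers. If you wrote "additive and noisy, so GBLUP wins", you could be underrating the forest.

That is probably why forests can come out modestly ahead in livestock simulations with about 50 additive QTL. Less predictably, having only 1,000–2,000 records and a heritability of 0.1 favours them. QTL number largely sets the order, since forests decline as it rises and GBLUP scarcely moves.

I therefore suspect a small forest win, but long haplotypes in inbred barley could shift the threshold. To settle it, run nested sets of 50, 100 and 5,000 QTL, with about 20 shared replicates and a separate one for tuning. Compare each model's correlation with true breeding values, paired within replicate.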